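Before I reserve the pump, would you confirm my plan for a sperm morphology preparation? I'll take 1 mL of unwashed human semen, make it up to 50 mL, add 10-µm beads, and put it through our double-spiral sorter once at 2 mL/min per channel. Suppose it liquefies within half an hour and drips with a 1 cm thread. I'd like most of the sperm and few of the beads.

Your plan is sound as written. The deciding detail is the 1 cm thread, which falls within the low-viscosity range of up to 2 cm. At 50-fold dilution, such semen separates well in this chip from the outset, with sperm travelling outward and the larger beads inward.

I would answer differently for a thread longer than 4 cm. There, most beads accompany the sperm at first, despite the dilution and despite normal sperm recovery, and you would need to cycle the outer output through for about four passes, disposing of the inner output each round. Your specimen doesn't call for that, and each added pass loses a few sperm.

Mix the diluted sample gently and set aside a little for starting counts. Run the remainder at your stated flow and collect the outer stream. Count sperm and beads in it, multiply each concentration by the collected volume, and compare with the totals loaded to obtain recovery and carryover. Reserve the pump for a single pass.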